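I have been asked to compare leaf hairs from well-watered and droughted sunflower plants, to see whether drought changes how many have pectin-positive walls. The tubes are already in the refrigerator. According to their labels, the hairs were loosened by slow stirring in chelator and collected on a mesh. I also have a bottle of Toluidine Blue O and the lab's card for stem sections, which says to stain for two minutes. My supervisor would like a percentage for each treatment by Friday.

The card assumes walls that have been sliced open, and these hairs have barely been knocked about. I know that stirred Arabidopsis trichomes should have around an hour in this dye, even though vortexed ones take five minutes. Slow entry through undamaged walls is the likely reason, though nobody has to my knowledge proved it. If drought alters fragility or permeability, two minutes could give me a convincing difference unrelated to pectin content. I cannot assume the Arabidopsis hour fits sunflower either, so finding the time comes first.

1. I will wash both samples into phosphate-buffered saline, using cut tips to spare the hairs.
2. I will vortex a little spare material with glass beads as a check that the dye works. Quick color there will not mean that it holds more pectin.
3. For each treatment, I will set out four 20 µL aliquots and add 20 µL of 0.02% (w/v) aqueous dye to each. The resulting 0.01% is just a customary starting strength.
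4. The tubes will sit in a dark drawer for 5, 30, 60 or 120 minutes.
5. I will rinse briefly if the background is distracting, mount in water, and view under bright field. Pinkish purple counts as positive for acidic polysaccharides, while faint and clear hairs get their own columns.
6. I will pick a time by which both treatments have reached a plateau and use it for every scored sample. This is the decision that matters most. If either is still climbing at two hours, I will extend the series.
7. I will stain a further aliquot of each with Ruthenium Red. Red hairs beside a pale toluidine slide will send me back to adjust the staining.

Only weak color with both Ruthenium Red and a long incubation would make me suspect depleted pectin, and I would request a chemical assay before claiming it.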